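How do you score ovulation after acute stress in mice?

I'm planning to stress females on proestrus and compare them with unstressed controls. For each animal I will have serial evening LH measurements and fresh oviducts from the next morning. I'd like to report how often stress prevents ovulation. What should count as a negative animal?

A negative animal has two oviducts that are empty along their entire length. Most stressed mice with no detected surge meet that definition, but now and then one carries oocytes past the ampulla. Flat LH plus an ampulla puncture would wrongly put her among the blocked animals.

Take both oviducts, with the ovary and a bit of uterus attached, roughly 16 to 17 hours after the expected LH peak. Work in buffered saline, and make sure your controls have swollen ampullae holding cumulus-enclosed oocytes. Puncture swollen ampullae and count what comes out. Whenever one is unswollen or empty, pull the whole tube open with fine needles, noting oocyte number, location and any damage. Score the surge as its own outcome.

The observation comes from very few animals of one strain under one combined stress procedure, so only searching will show whether it applies to yours. Nobody knows whether those mice ovulated early or moved their oocytes along faster. Search every cohort, and report three groups: ampullary oocytes, lower oocytes of unconfirmed timing, and no ovulation detected by collection.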